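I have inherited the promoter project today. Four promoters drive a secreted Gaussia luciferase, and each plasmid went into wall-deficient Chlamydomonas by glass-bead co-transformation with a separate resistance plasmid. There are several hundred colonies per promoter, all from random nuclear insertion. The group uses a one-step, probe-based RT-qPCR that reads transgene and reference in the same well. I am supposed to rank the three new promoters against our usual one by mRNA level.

I need to find out which clones express before I extract anything. The share could be under 5% or around 80%, and a separate marker does not tell me where we fall. Often most colonies are non-expressers. If I simply pooled ours, I would expect a signal of f × m + b, meaning fraction expressing times their mean level, plus background. Once background dominates, all four promoters could look equal by PCR while differing plainly in luciferase. Neither probes nor bigger pools would make the transcript less dilute.

I will pick 160 colonies per promoter, without favoring large ones, into 200 µL TAP in 96-well plates. After three days I will assay the medium, subtract the untransformed parent's reading and divide by each culture's chlorophyll fluorescence, exciting at 440 nm and reading at 680 nm. The proportion above background gives me f.

If all four sets mostly express, I may skip enrichment. If positives are rare, I will take five leaders from each. Finding five takes about 5/f picks, so a shortfall for any promoter means extending all four screens equally.

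Expression can vanish quickly, so I will grow the leaders separately and retest them before mixing equal cell numbers for RNA extraction and DNase treatment. That yields just one biological sample per promoter, so I must schedule independent transformations too.

For each well, transgene Cq minus reference Cq gives ΔCq. Subtracting our usual promoter's ΔCq gives ΔΔCq, and I will report 2^(−ΔΔCq). I will also scrape each promoter's leftovers together, grow them overnight and read luciferase.

My table needs separate columns for top-expresser fold change, fraction expressing and unselected activity. I should note that clones making RNA without working enzyme were missed.

This concern rests on little evidence, and other groups' experience is mixed. I will check that our signals clear parental and no-reverse-transcriptase controls and that RNA agrees with activity from the same flasks.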